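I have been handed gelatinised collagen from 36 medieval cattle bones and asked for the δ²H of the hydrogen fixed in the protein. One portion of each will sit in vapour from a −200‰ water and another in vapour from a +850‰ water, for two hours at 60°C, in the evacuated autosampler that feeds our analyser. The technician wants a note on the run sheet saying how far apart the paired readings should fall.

A hasty prediction of 210‰, from the familiar 20% exchangeable hydrogen, would make a healthy run look broken. The published 17–25% comes mostly from offline equilibration, possibly inflated by re-adsorbed moisture, and even halving it for our gentle heating overshoots. Online, I expect about 6%, roughly 5–10%. I will write 60–65‰ for our 1050‰ gap, allowing up to about 105‰. Laboratories report mixed results, so I will check every pair using f = aliquot difference / (α × 1050), stating my fractionation factor α.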